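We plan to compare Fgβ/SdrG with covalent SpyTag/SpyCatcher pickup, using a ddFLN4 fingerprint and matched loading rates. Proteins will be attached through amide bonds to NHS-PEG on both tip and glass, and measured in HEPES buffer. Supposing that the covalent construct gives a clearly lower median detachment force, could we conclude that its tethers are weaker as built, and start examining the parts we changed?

The obvious objection is that rupture force depends on how quickly load rises, but your matched rates take care of that.

Your design does resemble one in which prior use confuses a comparison, since one handle permits repeated loading and the other allows a single pull. For that to mislead, some shared part must be altered by being stretched. Maleimide-thiol anchors probably are: reversible pulls promote hydrolysis of their succinimide rings and strengthen them, while covalent pickup breaks them in the weaker, closed form.

Your anchors, however, are amides at both ends. The NHS group leaves during coupling, so the tether has no succinimide ring to open.

You can therefore take the ordinary reading. Select single tethers by their fingerprint, report medians and upper percentiles, and look first at the links that differ between constructs. No anchor pretreatment or ring-opening control is needed.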